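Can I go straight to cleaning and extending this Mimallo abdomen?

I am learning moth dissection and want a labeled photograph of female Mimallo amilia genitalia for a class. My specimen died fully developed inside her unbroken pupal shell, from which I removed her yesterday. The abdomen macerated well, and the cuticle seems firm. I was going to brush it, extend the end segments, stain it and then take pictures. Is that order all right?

Yes, that order suits this specimen. It becomes risky with mimallonids that might have mated, because pouches near the ovipositor tip can contain loose setae, seemingly left by the male, and extension can force most of them out. Those females should be photographed retracted first, with the contents saved. Yours never left her pupa, so no male could have deposited anything. Go ahead and brush her clean, extend gently while she is pliable, stain lightly and photograph her under fluid. Just avoid tearing any delicate sacs on the apophyses.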